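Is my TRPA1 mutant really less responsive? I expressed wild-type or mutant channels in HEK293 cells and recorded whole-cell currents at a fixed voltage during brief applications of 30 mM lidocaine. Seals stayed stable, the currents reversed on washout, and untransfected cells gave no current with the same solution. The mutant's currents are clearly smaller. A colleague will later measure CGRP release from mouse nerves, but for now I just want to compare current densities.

Go ahead and divide each baseline-subtracted current by cell capacitance, then compare groups with a Mann–Whitney test. Your silent untransfected cells show that the signal requires TRPA1. Smaller densities mean less lidocaine-evoked current, although expression or gating could explain that.

The trouble with 30 mM arises in nerve CGRP assays, where wild-type secretion falls and channel-independent secretion, partly from calcium stores, hides genotype differences. Your colleague should therefore use 10 mM. You are recording channel current directly, with a clean negative control, so your concentration is fine.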